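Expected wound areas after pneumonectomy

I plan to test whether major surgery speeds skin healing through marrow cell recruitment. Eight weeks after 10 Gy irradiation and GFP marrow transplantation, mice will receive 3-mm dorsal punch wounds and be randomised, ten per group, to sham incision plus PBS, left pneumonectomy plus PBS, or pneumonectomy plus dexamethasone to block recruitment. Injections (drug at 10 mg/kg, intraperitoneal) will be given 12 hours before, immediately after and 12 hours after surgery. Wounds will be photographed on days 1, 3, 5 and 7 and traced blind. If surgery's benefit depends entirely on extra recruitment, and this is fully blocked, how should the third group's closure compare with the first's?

Dexamethasone acts on glucocorticoid receptors throughout the body. Besides reducing leukocyte recruitment, it suppresses the early inflammation, fibroblast activity, keratinocyte migration and contraction that close any wound. Three doses of 10 mg/kg are a heavy exposure, with effects lasting through much of the first few days, when a 3-mm wound is starting to close.

Could it slow healing even without pneumonectomy? At this dose and timing it very probably will, and only your third group receives it. I would therefore expect that group to close more slowly than sham plus PBS, with larger open areas most evident around days 3 to 5, even if your hypothesis is exactly right. Matching curves would not prove the mechanism either, since direct impairment could cancel a surviving benefit of surgery.

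Add a sham plus dexamethasone group and test the interaction between surgery and drug. Your hypothesis predicts that pneumonectomy speeds closure with PBS but not with dexamethasone. Count wound GFP cells to confirm the block, and use a more selective inhibitor before attributing the benefit specifically to recruitment.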